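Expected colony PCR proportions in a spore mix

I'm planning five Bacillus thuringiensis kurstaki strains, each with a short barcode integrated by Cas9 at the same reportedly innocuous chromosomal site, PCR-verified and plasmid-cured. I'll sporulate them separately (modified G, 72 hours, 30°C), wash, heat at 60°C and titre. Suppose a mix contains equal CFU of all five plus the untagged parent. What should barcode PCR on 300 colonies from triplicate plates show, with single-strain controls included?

The expected proportions depend on what was equalised and when. A barcode, or an incidental mutation acquired during editing, could reduce growth or sporulation. However, the strains are sporulated separately and mixed by CFU measured after washing and heating. A strain yielding half as many viable spores would simply contribute twice the volume. Differences in germination on the plating medium are likewise already included in the titre, and separate colonies have little opportunity to compete. Equal representation therefore does not require equal fitness, nor would it demonstrate it.

Barcode loss would move colonies into the untagged class. A short, verified chromosomal insertion is copied with the rest of the chromosome, however, and neither sporulation nor germination should remove it from an ordinary neutral site. With the Cas9 plasmid cured, there is no continuing cutting. Loss from roughly 5 to 10% of all tagged spores would be needed to raise the untagged count noticeably, far above plausible spontaneous deletion rates.

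A more practical concern is that the parent is scored by absence of a barcode, so a failed colony PCR looks like a parent colony. A 10% failure rate would raise that class from 50 to about 75. Young colonies generally lyse well enough to avoid this, and the single-strain controls would expose such a rate. A shared chromosomal amplicon can confirm any doubtful negatives.

The 300 colonies should thus comprise about 50 of each barcode and 50 untagged, or 16.7% per strain and about 250 tagged in total. The sampling standard deviation is about 6.5 colonies per class, so counts of roughly 37 to 63 are ordinary, with titration error adding some spread. Each well-isolated tagged colony should give exactly one barcode, each tagged control only its own, and the parent control none.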